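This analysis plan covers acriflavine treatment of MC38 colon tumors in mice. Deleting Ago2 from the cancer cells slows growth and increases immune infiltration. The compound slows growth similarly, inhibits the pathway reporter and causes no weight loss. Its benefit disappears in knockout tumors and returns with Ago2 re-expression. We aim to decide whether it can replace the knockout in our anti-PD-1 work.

**Rationale.** Existing controls do not establish an immune mechanism. Acriflavine reaches leukocytes and their precursors, and it inhibits topoisomerases. It can halve infiltration and act without adaptive immunity, even where deletion triples infiltration and requires that immunity. Support is narrow and laboratories disagree, so we will test both directions in MC38.

**Primary analyses.**

1. We will compare CD45+ cells per milligram around treatment day five, before size differences strongly confound counts. Subsets and later samples are secondary.
2. In immunocompetent and Rag2-deficient hosts, we will calculate R = mean intervention volume / mean control volume, pairing drug with vehicle and knockout with wild type.
3. For each pairing, we will fit log(volume) ~ intervention × host and test the interaction. R approaching 1 in deficient hosts indicates dependence on adaptive immunity. A similarly low R indicates independence, although innate cells could contribute.

**Follow-up.** Reduced counts will trigger examination of blood, spleen and treated knockout tumors for effects beyond cancer-cell Ago2.

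**Decision.** Substitution requires matching infiltration direction and immune dependence. Otherwise, mechanistic claims will rest on genetics, and we will evaluate another inhibitor before adding anti-PD-1.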